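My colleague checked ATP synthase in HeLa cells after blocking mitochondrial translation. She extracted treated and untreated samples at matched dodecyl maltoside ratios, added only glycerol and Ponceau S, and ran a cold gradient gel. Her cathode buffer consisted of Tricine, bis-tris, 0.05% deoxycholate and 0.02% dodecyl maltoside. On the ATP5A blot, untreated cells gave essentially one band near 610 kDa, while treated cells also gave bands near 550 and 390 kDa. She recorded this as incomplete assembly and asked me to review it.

Her interpretation is sound. A band near 390 kDa deserves suspicion when the sample has encountered Coomassie G-250, which can separate F1 from Fo during blue-native analysis. In that case the measurement should move to high-resolution clear-native PAGE, as no detergent comparison with the dye present could clear up the doubt.

Her samples and cathode buffer, however, contained no Coomassie. Deoxycholate and dodecyl maltoside provided the charge, so her routine gel already is a high-resolution clear-native gel. The clean untreated lane also argues against rough handling. She has no reason to change systems.

The 390 kDa band fits free F1, and the 550 kDa band fits enzyme lacking its mitochondrially encoded subunits. Both make sense when those subunits cannot be made.

She should finish the analysis by dividing the background-corrected 610 kDa signal by all ATP5A signal in each lane, including anything near the front. The 550 kDa species belongs in the denominator only. With independent repeats, she can report this as a semi-quantitative measure of assembly.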